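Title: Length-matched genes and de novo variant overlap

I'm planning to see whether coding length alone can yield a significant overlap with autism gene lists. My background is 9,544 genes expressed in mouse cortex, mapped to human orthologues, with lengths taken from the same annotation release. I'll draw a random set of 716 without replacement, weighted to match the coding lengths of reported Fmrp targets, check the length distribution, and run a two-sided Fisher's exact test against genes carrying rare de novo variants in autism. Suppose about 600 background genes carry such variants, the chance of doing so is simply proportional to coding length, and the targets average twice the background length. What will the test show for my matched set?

Picture one gene going through our procedure. If it has average length, its chance of carrying a variant is 600 out of 9,544, or about 6.3%. If it is twice as long, it offers twice as much sequence to mutate, and its chance is about 12.6%. It then waits in our pool and is drawn according to length, regardless of its function. Neither its length nor its variant status changes before we count it, and coding lengths are generally similar between mouse and human orthologues, so the property we selected survives into the final table.

With 716 genes averaging twice the background length, we expect about 90 carriers, against 45 in an unweighted set. That leaves about 510 carriers among the other 8,828 genes, or 5.8%. Fisher's test treats every gene as equally likely to carry a variant, so it will register the difference as enrichment.

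Could our single draw be unlucky enough to change that? Its overlap has a standard deviation of roughly nine genes, while significance at 0.05 needs about 58. We would have to land more than three standard deviations below expectation, which is very unlikely. The exact P value will vary a good deal between draws, but the conclusion should hold.

Could we run short of long genes, since each leaves the pool once chosen? That can pull the sampled mean down somewhat, but it would have to fall from twice background to about 1.3 times to make the expected result borderline. Our length check would readily reveal that.

We should see a strongly significant enrichment, with roughly 90 overlapping genes, usually between 73 and 107, an odds ratio near 2.3, and a typical P value of very roughly 10⁻¹⁰. Under these assumptions, coding length alone is enough to produce a significant overlap with the autism list.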